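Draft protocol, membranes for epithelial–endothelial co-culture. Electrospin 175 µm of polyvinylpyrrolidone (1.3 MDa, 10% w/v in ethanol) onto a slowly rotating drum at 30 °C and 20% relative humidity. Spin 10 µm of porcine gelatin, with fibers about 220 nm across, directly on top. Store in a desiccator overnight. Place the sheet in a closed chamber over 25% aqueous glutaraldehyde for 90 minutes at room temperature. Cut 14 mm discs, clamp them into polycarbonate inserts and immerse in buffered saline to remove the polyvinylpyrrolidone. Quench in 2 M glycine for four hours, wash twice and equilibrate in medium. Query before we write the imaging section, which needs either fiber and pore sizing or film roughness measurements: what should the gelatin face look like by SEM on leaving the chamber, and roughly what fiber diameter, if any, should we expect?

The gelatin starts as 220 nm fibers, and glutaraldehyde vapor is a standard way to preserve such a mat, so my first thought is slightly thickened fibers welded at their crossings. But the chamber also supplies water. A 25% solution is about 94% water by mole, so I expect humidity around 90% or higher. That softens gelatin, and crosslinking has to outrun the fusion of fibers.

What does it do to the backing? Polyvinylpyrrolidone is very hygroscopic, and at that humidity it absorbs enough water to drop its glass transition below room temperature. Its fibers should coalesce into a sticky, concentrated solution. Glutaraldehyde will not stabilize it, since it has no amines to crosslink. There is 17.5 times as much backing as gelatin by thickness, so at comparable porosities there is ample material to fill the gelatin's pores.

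That is a statement about volume, and I need to know where the water and polymer actually go within 90 minutes. My worry about softened gelatin assumed that it experiences the full chamber humidity. Yet it is only 10 µm thick and lies against a large, freshly dried absorber, so I cannot treat it as a bare mat. Nor can I assume that a sticky solution of 1.3 MDa polymer rises through it in the time available. This leaves both fusion and survival open, and reasoning takes me no further.

What has been observed experimentally for this layered construction is that the backing turns into a film while the gelatin on top keeps separate, unthickened fibers and open pores. I could not have predicted that from the recipe. The backing may protect it by absorbing moisture, but that remains an interpretation, and the result is established only for a narrow range of conditions.

Since this protocol falls within that range, I expect a porous, fibrous face with diameters of roughly 220 nm, and I would write the section for fiber and pore sizing. I would confirm it on the first batch by measuring about 100 fibers from one piece taken before the chamber and another taken directly afterward.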